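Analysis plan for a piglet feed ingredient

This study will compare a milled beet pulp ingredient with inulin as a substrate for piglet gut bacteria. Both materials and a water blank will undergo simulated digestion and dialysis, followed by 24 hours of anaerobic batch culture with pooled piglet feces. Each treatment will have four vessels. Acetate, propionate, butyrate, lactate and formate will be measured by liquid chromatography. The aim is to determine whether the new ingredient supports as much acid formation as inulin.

The primary outcome will be each acid's change from its starting concentration, relative to the change in the blank. In infant stool cultures, concentrated food digests often differ in acids from the first sample, likely through carryover from the material or its digestion. We will anticipate similar differences with piglet feces and check for them. Subtracting the blank at 24 hours alone would count any initial excess as fermentation.

1. We will withdraw 1 mL from every vessel, including the blanks, immediately after inoculating it. Each sample will be spun at once at 13,000 × g for 5 minutes at 4 °C, and its supernatant stored at −80 °C. The 24-hour samples will be handled identically.

2. For each acid in each vessel, we will calculate ΔC = C(24 h) − C(0). Negative values will be retained, because an acid can start high and be consumed.

3. Each ingredient's effect will be its mean ΔC minus the blank's mean ΔC. The comparison of interest will be the beet pulp effect minus the inulin effect, with uncertainty estimated from the replicate vessels.

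4. To examine the size and source of starting differences, we will assay both ingredients and the blank in triplicate as uninoculated digest in medium, immediately after inoculation, at 30 minutes and at 24 hours. Acid present before inoculation will not be attributed to the fecal microbes. A rise within the first 30 minutes will mean that only baselines drawn without delay are acceptable.

5. Starting concentrations will be tabulated beside the effects, which will be described as net changes, since they combine production and consumption. Vessels lacking a baseline will be reported as endpoint concentrations and left out of the production comparison.

We will judge beet pulp against inulin on the difference in their net changes.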